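A hasty observer, seeing a green-tagged mutant kinase collect at the ends of cilia, would blame faulty transport. But the overproduced mutant does not collect there with a red tag. The green protein possibly holds on to itself wherever it becomes crowded.

A mutation can also seem to forbid one of two orientations in which proteins pair, when the dye used to watch them supplies part of the obstacle. Undyed, that orientation may still predominate. Both results reflect label and intervention acting together.

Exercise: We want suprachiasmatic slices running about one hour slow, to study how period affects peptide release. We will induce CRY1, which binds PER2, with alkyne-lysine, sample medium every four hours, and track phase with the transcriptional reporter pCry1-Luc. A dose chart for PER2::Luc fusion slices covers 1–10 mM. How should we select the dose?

Solution: The chart also records a label and an intervention together. Luciferase on PER2 matches the tag or dye, and CRY1 induction matches the mutation. Our slices lack that fusion, so the chart could give us the wrong period. Changing mouse lines is less clean than swapping a tag, however, so the fusion remains only a possible cause of any difference, and we must calibrate the line as a whole.

Empirically, pCry1-Luc is the more sensitive line. The chart points to about 10 mM, which could slow our slices by two hours, double the target. At 1 mM, which it lists as ineffective, expect nearly the hour we want. Pilot vehicle, 1 and 5 mM in pCry1-Luc slices with the intended virus batch. Choose the lowest dose that sustains about an hour's lengthening over several cycles, and confirm that washout reverses it.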